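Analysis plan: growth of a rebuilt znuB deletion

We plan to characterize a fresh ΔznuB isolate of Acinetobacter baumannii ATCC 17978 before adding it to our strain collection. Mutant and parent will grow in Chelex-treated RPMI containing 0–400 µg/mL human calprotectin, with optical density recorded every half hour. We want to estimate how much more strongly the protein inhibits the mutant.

Most people would first withhold manganese and zinc together, since calprotectin binds both. In this medium, however, both strains then grow badly even without the protein, and the mutant's extra sensitivity is masked. Our primary series will therefore receive 25 µM manganese and no zinc. The base medium will contain 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄.

After inspecting raw curves, we will divide each blank-corrected twelve-hour reading by that of the same strain in the same medium without calprotectin. The gap will be the parent's fraction minus the mutant's. We will not attribute its whole size to zinc uptake, because how manganese exposes the defect remains unresolved.

Findings vary among laboratories, so we will also run neither metal, 25 µM zinc alone, and both metals, at 0 and 100 µg/mL calprotectin. Manganese should open a gap that zinc closes, without reducing the mutant's growth in protein-free wells. If those checks pass, we will report the gap from the manganese-only series as our primary result.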